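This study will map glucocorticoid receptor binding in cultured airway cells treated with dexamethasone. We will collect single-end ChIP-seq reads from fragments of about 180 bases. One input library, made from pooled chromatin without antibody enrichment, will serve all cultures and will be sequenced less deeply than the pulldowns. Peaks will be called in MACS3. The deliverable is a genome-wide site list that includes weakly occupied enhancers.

A shallow, shared input will supply the background against which weak sites are judged, and we cannot assume it will only remove peaks. With MACS2, input lengthens the list about eightfold in a human liver FXR dataset. That behavior is not established for our receptor or MACS3, but here it could fill the enhancer list with noise.

Each sample will therefore be called with and without `-c`, using `--nomodel --extsize 180 -q 0.05` and otherwise identical settings. After excluding blacklisted artifact regions, we will identify peaks present only with input. If these are few, the input stays.

If they are numerous, we will review input depth and compare their receptor motif frequency with that of random regions matched for length and GC content. Clear enrichment also means the input stays. Removed peaks will be inspected for matching input pileups, which indicate artifacts.

Should the additions be mainly flat and motif-poor, we will first try a deeper, matched input or the no-control calls screened for input pileups. We will adopt the alternative if it preserves established targets such as FKBP5 and improves on the same inspection.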